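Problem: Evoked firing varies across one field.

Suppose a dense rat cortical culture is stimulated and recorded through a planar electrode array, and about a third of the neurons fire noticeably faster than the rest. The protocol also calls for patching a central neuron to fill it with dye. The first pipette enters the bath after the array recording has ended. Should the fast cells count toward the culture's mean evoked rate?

Solution: Yes, they should. Patching distorts such measurements when it comes shortly before them. In rat cortical cultures, the pressurized approach and indentation set off a spreading calcium plateau that briefly makes some neighbors more excitable, which is why evoked firing is normally measured 10 minutes after a nearby seal. In this protocol, every spike is recorded before a pipette is in the bath, so the dye fill cannot have influenced the rates. Keep the fast cells and calculate the mean as usual.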